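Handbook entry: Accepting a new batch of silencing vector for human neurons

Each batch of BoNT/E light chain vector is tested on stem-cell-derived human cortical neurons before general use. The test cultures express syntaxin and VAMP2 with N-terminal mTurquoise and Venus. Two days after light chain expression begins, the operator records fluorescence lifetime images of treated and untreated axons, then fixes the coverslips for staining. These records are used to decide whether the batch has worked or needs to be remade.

The cleaved protein, SNAP-25, carries neither tag. The labelled pair can still associate at active zones, so demanding FRET-free boutons would reject good batches.

1. Select cells with matched, near-endogenous acceptor levels by immunostaining, because binding rises with expression.
2. Fit two exponentials, allowing for incomplete decay. The normalised fast amplitude, A1, measures the bound fraction.
3. Pass the batch if intact SNAP-25 staining is lost and shaft A1 approaches background. Shafts contain post-fusion cis complexes, which clear after a day or two without exocytosis.
4. Calculate untreated bouton A1 minus adjacent shaft A1, avoiding shafts with docked vesicles. Expect treated boutons at this value or several points higher, often around 15%, because the bouton-specific association survives cleavage.
5. Record such hotspots as expected. They probably represent binary complexes and do not demonstrate release.
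6. If they are much stronger, check a syntaxin/syntaxin pair, which should show negligible binding unless the probes are crowded.

These expectations are not established for human neurons, so set local values using a batch with independently confirmed cleavage.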